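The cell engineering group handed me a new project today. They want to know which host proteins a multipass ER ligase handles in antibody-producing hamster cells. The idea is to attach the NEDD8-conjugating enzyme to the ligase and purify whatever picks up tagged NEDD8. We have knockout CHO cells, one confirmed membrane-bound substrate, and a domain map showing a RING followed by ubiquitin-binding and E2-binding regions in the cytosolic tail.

My instinct is to preserve the membrane helices, but that could leave me with an expressed, nearly inactive fusion. A soluble fragment may label our membrane substrate perfectly well. I will fuse UBE2M to three RING-free pieces: the ubiquitin-binding domain, that domain through the E2-binding region, and the full RING deletion. Each gets tested with tagged NEDD8 in knockout cells. To reach proteomics, it must raise both overall conjugates and substrate modification above the unfused ligase baseline. The precedent is only AMFR, so measured transfer will decide.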